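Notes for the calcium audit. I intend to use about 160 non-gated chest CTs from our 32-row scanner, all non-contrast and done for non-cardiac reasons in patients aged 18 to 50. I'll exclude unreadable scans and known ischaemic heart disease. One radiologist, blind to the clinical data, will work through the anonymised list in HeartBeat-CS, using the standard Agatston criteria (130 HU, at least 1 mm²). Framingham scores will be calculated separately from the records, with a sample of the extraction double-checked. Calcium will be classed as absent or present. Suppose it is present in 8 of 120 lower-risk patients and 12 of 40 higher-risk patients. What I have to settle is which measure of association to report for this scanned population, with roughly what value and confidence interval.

A coronary calcium deposit forms over years and is unchanged by the wait for the scan, the breath-hold or the time spent in the archive. With no contrast around it, it is measured in its native state. What it does experience is movement with every heartbeat, and on a non-gated scan a small deposit can blur below 130 HU. This will hide some minimal disease, but the same scanner and criteria apply to both groups, and presence or absence is fairly robust to motion. Missing a similar fraction of positives in each group would lower both prevalences while leaving their ratio about the same.

Once recorded, the deposit can change status only through the reader, whose judgement of borderline specks might drift. To manufacture an association, that drift would have to line up with risk group. The reader is blind, the threshold is fixed, and nothing suggests that the list is ordered by risk. Drift would therefore probably affect a few scans across both groups and slightly weaken the association, whereas erasing it would take about nine false positives among the twelve higher-risk cases.

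The design is cross-sectional, with no sampling on calcium status, so prevalences can be compared directly. They are 12/40, or 30%, and 8/120, or 6.7%, giving a ratio of 4.5. The standard error of its logarithm is the square root of (1/12 − 1/40 + 1/8 − 1/120), or about 0.42. The odds ratio is 6.0, but it would overstate the ratio of prevalences because calcium is common in the higher-risk group.

The measure to report is a prevalence ratio of 4.5, with a 95% confidence interval of about 2.0 to 10.2, alongside both prevalences and their difference of about 23 percentage points. It describes the unadjusted association between Framingham category and detectable calcium in this scanned population.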